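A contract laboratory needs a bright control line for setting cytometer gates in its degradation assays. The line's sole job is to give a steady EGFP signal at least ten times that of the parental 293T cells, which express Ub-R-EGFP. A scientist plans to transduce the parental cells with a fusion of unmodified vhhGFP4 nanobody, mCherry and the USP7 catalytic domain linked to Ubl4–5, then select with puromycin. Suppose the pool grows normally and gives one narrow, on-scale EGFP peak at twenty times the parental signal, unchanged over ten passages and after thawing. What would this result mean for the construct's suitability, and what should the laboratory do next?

Ub-R-EGFP is normally dim because cleavage of its ubiquitin exposes an N-terminal arginine that targets the protein for degradation. Recruiting USP7 through the nanobody should remove degradative ubiquitin chains and allow EGFP to accumulate. The transduced pool, however, also differs from its parent in nanobody binding, mCherry expression and a history of puromycin selection.

Nanobody binding can itself increase GFP fluorescence, and the bound fusion might shield the reporter independently of catalysis. The twentyfold increase therefore need not represent twenty times as much protein, or demonstrate deubiquitination. That would matter for a mechanistic claim, but a gate depends only on the light emitted, and nanobody-bound EGFP is read in the same channel. Likewise, an unmodified nanobody fusion might be ubiquitinated and turned over alongside its target, but any such loss is already included in the measured signal.

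The mCherry contributes very little to a standard EGFP detection window and cannot plausibly account for a shift this large. Autofluorescence is shared by both lines and would tend to compress their ratio. Detector saturation could make a variable population look uniform and steady, but the peak is on scale.

The remaining concerns for a selected pool are uneven expression, silencing, toxicity from excess deubiquitinase and overgrowth by dim cells. These would appear as a broad or split peak, slow growth or a drifting signal. One narrow peak, normal growth and unchanged brightness through ten passages and a thaw address each directly, with a twofold margin over the requirement. Cloning or redesigning the construct would add nothing that this job needs.

The result would show, with high confidence, that the construct is suitable as a bright gating control. The laboratory should expand and bank the pool and put it into routine use as planned.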